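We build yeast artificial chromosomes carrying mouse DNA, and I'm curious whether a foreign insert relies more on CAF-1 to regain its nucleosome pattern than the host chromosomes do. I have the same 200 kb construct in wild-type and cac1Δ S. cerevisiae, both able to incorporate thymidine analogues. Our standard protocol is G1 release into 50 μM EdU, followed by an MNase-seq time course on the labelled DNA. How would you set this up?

Replace EdU with an isotope shift in both hosts. Your standard dose can leave wild type cycling while causing checkpoint activation and a severe replication defect in cac1Δ, confounding any apparent reliance on CAF-1.

Grow both to uniform heaviness on ¹³C₆,d₇-glucose and ¹⁵N-ammonium sulphate, change to light medium while arrested, then release. Resolve each time point's nucleosomal DNA on CsCl. Sequence the new heavy-light and old heavy-heavy material, comparing them separately for insert and host.

Only a qualitative report supports the sensitivity. Flow cytometry and Rad53 blots, with and without EdU, will test your strains.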